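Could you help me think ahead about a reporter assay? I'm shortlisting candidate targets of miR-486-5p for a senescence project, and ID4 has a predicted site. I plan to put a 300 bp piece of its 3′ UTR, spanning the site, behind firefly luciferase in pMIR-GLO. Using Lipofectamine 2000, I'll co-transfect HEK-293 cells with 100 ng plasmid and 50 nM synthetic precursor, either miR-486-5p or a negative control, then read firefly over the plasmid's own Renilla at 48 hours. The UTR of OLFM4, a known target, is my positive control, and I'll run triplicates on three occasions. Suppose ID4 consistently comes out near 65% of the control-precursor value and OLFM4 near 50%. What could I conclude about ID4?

Let's start with what the luminometer sees: firefly activity relative to Renilla. Both come from one plasmid, so differences in delivery and cell number largely cancel. The control precursor also matches the lipid exposure and the load of small RNA.

Now imagine that the ID4 site does nothing. Could we still get 65%? We could if miR-486-5p repressed the firefly transcript through vector sequence, or changed the cells in a way that affected the two promoters unequally. OLFM4 would fall too, so it doesn't exclude this. However, a general slowing of expression would lower both enzymes, and we would need a selective shift of about a third. Small shifts are plausible at 50 nM, but one that large is less likely than repression through a predicted site, for which 35% is an ordinary effect. Empty pMIR-GLO with each precursor would show the difference, reading near 65% for a vector effect and near 100% otherwise.

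We could also be seeing a response to another part of the 300 bp insert. That wouldn't change the shortlisting, but assigning the effect to this site requires showing that a seed mutation relieves it.

So we could conclude that miR-486-5p reproducibly represses the ID4 UTR reporter, most likely through the predicted site, and that ID4 belongs on the shortlist. Before calling it a direct target in senescence, we would run the seed mutant alongside empty vector, then check whether endogenous ID4 falls with the precursor and rises with an inhibitor in your senescence model.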